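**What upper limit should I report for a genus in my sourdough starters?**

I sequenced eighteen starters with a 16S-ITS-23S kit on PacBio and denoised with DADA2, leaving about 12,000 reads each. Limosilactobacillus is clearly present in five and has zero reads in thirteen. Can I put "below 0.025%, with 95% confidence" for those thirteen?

**Best answer:** A count appears only after a long template has been amplified, filtered, denoised and correctly named. Strains can be lost along the way, so a genus at 10% or higher may vanish from one starter yet register in another. Your depth and your five positives therefore support no limit.

Report "not detected, abundance undetermined." For a number, run short-read 16S on those extracts with blanks and known positives, using its validated detection limit for the remaining negatives. How widespread this is remains unsettled, so try your kit on a mock of sourdough strains.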